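Imaging a fluorescent lamin is meant to reveal whether it joins the meshwork lining the nucleus. Many lamins, however, also carry a lipid anchor, which can hold a poorly assembling mutant at the nuclear rim and make it look normal.

Plant biologists use bleaching around leaf veins to follow a silencing RNA from cell to cell. Mutants with defective movement can still bleach, probably because the RNA also travels through sap and less affected channels. Each readout can be reached in two ways, and so says little about the failure of one.

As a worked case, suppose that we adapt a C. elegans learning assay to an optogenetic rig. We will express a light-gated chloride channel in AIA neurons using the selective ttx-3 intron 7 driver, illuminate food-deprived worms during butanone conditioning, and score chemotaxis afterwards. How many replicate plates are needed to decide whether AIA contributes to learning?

A sample size presupposes an effect, and disabling one part of a network may produce none if the rest can do its job. Chemotaxis is our rim signal or bleached leaf, and the unsilenced neurons may be our anchor or sap. More plates would then only increase confidence in wrongly dismissing AIA.

With the histamine-gated silencer HisCl1, AIA-directed drivers leave aversive butanone learning intact, probably through compensation, whereas a broader gcy-28d line nearly abolishes it. The same outcome with light is only a suspicion, so run a pilot before fixing numbers.

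Compare the selective line with a gcy-28d line expressing in AIA and additional neurons, crossing odor with illumination. If only the broad line loses learning, keep it and knock down the channel in AIA, using sense and antisense RNA from the long ins-1 promoter. Learning should return if silencing AIA contributes to the defect. Calculate plate numbers from the pilot's variability, aiming to detect that recovery.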